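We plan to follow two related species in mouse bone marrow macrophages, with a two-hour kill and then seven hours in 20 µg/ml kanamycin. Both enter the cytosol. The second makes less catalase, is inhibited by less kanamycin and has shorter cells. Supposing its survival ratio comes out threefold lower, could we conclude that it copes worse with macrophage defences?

Your design treats the cell interior as sealed off from the medium for seven hours. Over such periods, substances outside probably arrive inside through pinocytosis, adding a second source of death that falls hardest on the most susceptible organism. Your second species is the more susceptible to kanamycin, so the drug and the macrophages could each explain its deficit. You might end up pursuing catalase for nothing.

Even a maintenance dose too weak to kill much in medium can account for an entire apparent survival difference. To support your conclusion, wash three times after the kill, take the baseline, and incubate without antibiotics. Plate supernatants at the start, middle and end, checking that they hold few bacteria compared with lysates. If you keep kanamycin wells alongside, distrust any deficit that appears only in them.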